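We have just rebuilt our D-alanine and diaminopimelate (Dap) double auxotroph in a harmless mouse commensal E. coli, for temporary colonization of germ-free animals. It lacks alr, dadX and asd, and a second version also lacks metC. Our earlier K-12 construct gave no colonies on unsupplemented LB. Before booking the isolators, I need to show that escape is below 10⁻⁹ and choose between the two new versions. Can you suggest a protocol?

Most people would repeat the K-12 test, spreading a dense suspension on plain LB and taking empty plates as proof. However, escapees with flimsy walls probably burst there, so expect that LB could show only about a tenth of the D-alanine escapees and exaggerate the benefit of deleting metC. The essential addition is a parallel set of osmotically protective plates.

1. Autoclave a base of 75 g/L brain-heart infusion plus 20 g/L agar. Add an equal volume of separately autoclaved 200 g/L sucrose plus 10 mM magnesium sulfate. Make LB agar too.

2. Prepare four versions of each. Viable-count plates get 200 µg/mL D-alanine and 50 µg/mL Dap. Selective plates lack D-alanine, Dap or both. The single omissions matter because one sound barrier can conceal a leaky one. Dap escape can be orders of magnitude higher outside K-12, and losing metC can increase slow Dap escapees on protective agar.

3. Distribute washed, independent cultures of the metC mutant and its parent across all eight plate types. Hold them at 37°C until counts plateau.

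4. Retest colonies on exactly the selective agar they grew on, so that delicate escapees are not discarded.

5. Express confirmed escapees as a fraction of viable cells plated for each condition. With none, use 3/N as the 95% upper bound for N cells. Your target requires more than 3 × 10⁹ cells per condition.

6. Tabulate frequencies and between-strain ratios with confidence intervals for both media. For each omission, judge containment by whichever medium gives more escape.

These patterns rest on a handful of strains, and the osmotic explanation is unproven, so rely on your own paired counts. Make the final choice after measuring clearance in mice. Rich media supply methionine, which represses metC, so the deletion could help in the gut even if the plates show no significant advantage.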